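A protein chemist naturally assumes that an enzyme engineered for locking stays unlocked until the crosslinker goes in. Yet the two cysteines installed for that purpose can probably bond to each other unaided. The untreated enzyme then acts locked already, and crosslinking seems to achieve little.

Immunologists meet something similar when they feed a self protein to cells that display it to T cells. Feeding may barely raise the response, probably because the cells already display their own copy. In both cases, the control seems to have received the treatment by another route.

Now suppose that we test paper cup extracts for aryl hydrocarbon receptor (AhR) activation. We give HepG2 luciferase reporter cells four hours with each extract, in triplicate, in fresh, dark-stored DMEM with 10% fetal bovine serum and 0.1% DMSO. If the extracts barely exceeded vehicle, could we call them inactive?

Our control sits in a rich mixture, and whenever the surroundings provide the stimulus, adding more makes less difference. Here the counterpart of the spontaneous bond, or the cell's own protein, is the medium. It activates AhR, inflates our denominator, and could make us clear an active extract.

So we couldn't. Even DMEM kept in the dark can give 200–300 times the signal seen in phosphate-buffered saline (PBS). Bovine serum removes anywhere from a third to nearly all of that, unpredictably. Rinse the cells and give the four-hour exposure in warm calcium- and magnesium-free PBS, with matched solvent and a known agonist. Check that the antagonist CH-223191, at 10 µM, barely lowers the vehicle signal. Then repeat key comparisons in pure adult human serum, which is also quiet but can reverse the order of your samples.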